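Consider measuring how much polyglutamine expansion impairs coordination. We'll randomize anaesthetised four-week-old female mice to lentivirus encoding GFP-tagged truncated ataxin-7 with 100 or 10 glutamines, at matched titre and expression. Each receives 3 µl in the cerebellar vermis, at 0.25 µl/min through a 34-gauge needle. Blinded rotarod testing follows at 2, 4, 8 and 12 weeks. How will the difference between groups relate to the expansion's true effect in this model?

Let's write down what both groups receive: anaesthesia, a needle track, 3 µl of fluid, lentivirus, GFP and an overexpressed ataxin-7 fragment. With titre and expression matched and allocation randomized, the systematic difference left between them is the extra 90 glutamines.

We could worry that injecting the vermis itself impairs coordination. Shared damage would distort our comparison if it pushed both groups close to the rotarod's floor, or greatly altered their sensitivity to the expanded protein. But we are using a fine needle and delivering the volume over twelve minutes, with two weeks of recovery before testing. We would expect a small local injury, leaving the controls plenty of performance to lose.

We might also ask whether the 10-glutamine fragment is harmless. Overexpression could have some effect, but it would take substantial toxicity to hide the expansion's contribution, and that is unlikely for a normal-length repeat. It is also the right baseline, because we want the effect of lengthening the repeat in that same protein. Any additional aggregation, inflammation or neuronal loss caused by the longer repeat belongs to the effect we are measuring.

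So we should expect the group difference to be a fair estimate of the expansion's true effect on rotarod performance in this model, with no substantial built-in bias in either direction. Most likely the 100-glutamine mice will show little deficit at first and fall progressively earlier at the later tests. The magnitude applies to this fragment, dose and transduced region of the cerebellum.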